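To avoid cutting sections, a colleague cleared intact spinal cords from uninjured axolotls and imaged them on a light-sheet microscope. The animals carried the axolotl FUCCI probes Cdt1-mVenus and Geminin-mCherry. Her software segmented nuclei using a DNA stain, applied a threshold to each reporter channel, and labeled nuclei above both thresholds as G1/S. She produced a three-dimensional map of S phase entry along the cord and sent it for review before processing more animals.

The standard rule assigns every double-positive nucleus to G1/S, but this reporter passes through that color state twice. Its Cdt1 probe builds up again before division, so her map can include G2/M cells among the supposed S phase entries. Better optics or thresholds cannot resolve this. The present map should be relabeled "G1/S or G2/M."

I recommend these steps for the next batch.

1. **Label for long enough.** Provide EdU up to fixation for more than the roughly nine hours that G2 plus M takes in spinal cord, but not so long that labeled daughters reach G1/S. This matters most. Cells near division acquire label only if the pulse reaches back into their S phase.
2. **Preserve the signals.** Confirm that EdU detection reaches the center of the cord and that both reporters remain detectable after staining and clearing.
3. **Sort the nuclei.** Pick out mitoses by condensed chromatin, then call mVenus-only nuclei G0/G1 and mCherry-only nuclei S/G2. Keep blank nuclei unassigned, looking into silencing or lost signal if there are many.
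4. **Test the timing.** Expect EdU in mitoses and most mCherry-only nuclei, and almost none in mVenus-only nuclei. Negative mitoses mean the pulse was too short. Numerous positive mVenus-only nuclei mean it was too long.
5. **Redraw the map.** Plot double positives without EdU as G1/S and those with EdU as G2/M. In each region, the G1/S fraction is the double-positive fraction multiplied by the share of that class lacking EdU.

She should not assume the change will be trivial. Nearly all double positives may be at G1/S during the synchronized wave after amputation, but evidence for uninjured cord is thin. Experience in other labs is also mixed, so she should verify the two overlaps by imaging live cells from her line over a complete cycle.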